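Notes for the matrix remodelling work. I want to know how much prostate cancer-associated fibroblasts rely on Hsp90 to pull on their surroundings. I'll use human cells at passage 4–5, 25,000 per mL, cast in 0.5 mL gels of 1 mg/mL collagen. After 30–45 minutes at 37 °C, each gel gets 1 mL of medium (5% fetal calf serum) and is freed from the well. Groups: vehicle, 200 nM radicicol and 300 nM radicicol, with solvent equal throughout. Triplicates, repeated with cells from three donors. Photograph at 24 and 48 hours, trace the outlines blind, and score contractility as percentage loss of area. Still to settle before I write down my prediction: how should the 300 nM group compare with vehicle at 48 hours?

Fibroblasts shrink a floating gel by gripping collagen through integrins and pulling with actomyosin. Hsp90 maintains kinases that support this, including FAK and ILK, and 300 nM radicicol should be enough to deplete them at least partly. Could it simply kill the cells, which would also leave larger gels? That would take substantial early death, since much of the compaction happens in the first day. Submicromolar Hsp90 inhibition over two days mainly slows primary fibroblasts without killing them, so death is an unlikely explanation.

Prediction: at 48 hours, the 300 nM gels will be visibly larger than vehicle gels, with a smaller percentage loss of area, reflecting weaker contraction. The 200 nM gels will probably fall in between.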